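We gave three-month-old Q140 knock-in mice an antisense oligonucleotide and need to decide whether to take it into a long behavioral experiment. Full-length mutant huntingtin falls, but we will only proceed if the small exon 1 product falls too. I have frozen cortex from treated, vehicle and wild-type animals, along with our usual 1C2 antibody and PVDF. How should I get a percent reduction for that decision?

First secure a real baseline band by probing with mEM48 on nitrocellulose. At endogenous levels, 1C2 can miss this fragment despite its polyglutamine, and PVDF can lose it, so empty lanes cannot prove knockdown. Locate it beside repeat-matched exon 1 transgenic lysate, near 50 kDa on Tris-glycine gradients or 100 kDa on Tris-acetate. Experience varies between laboratories, so verify that vehicle lanes show it and wild-type lanes do not. Using unsaturated, loading-normalized signals, calculate 100 × (1 − treated/vehicle). Transfer the stacking region too, since mEM48 also reveals aggregates, and aggregation could mimic lowering.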